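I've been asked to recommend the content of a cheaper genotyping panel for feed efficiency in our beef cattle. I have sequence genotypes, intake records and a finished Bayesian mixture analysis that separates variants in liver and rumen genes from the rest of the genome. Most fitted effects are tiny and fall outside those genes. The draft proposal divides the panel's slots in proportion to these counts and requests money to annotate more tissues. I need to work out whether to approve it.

Both spending decisions assume that effects are fitted where the causal variants are. With long-range linkage disequilibrium, the huge outside class can collect small effects that really belong to our genes. It might take very few or most of them, so I can neither trust the split nor subtract a standard allowance.

Before approving anything, I'll simulate feed efficiency on our own genotypes with the same heritability, animal numbers and classes. One scenario will confine causal variants to the liver and rumen genes, and others will move progressively more outside. I'll refit replicates and list every scenario that reproduces our counts by class and component.

If the confined scenario fits, the counts cannot justify annotating more tissues. They wouldn't justify dropping genome-wide coverage either, since complete capture would remain unproven. If only scenarios with substantial outside signal fit, a wider search has a case.

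For the panel itself, I'll compare candidate designs in validation animals, including one chosen by a model without classes, because enrichment need not improve prediction.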